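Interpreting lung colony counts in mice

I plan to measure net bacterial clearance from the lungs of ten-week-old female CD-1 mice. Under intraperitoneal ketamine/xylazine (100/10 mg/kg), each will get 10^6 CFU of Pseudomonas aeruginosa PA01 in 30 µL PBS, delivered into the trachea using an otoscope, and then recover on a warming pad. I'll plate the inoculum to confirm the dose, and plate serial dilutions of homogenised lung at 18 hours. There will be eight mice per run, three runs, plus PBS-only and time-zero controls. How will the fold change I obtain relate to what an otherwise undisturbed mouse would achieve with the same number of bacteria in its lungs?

I'll follow the bacteria from the syringe. Some stay in the catheter or are swallowed, but the time-zero lungs tell me what arrived, so I should use those as my denominator. At the other end, homogenising and plating lose some cells, but similar fractional losses at both times largely cancel. Neither step should shift the ratio much.

In between, the bacteria can be carried up the airways, be killed by phagocytes, or multiply. The early hours matter greatly, because macrophage signalling and neutrophil recruitment are racing bacterial growth. My mice spend the start of that race under ketamine/xylazine, with roughly an hour of immobility and longer residual effects. Breathing and airway clearance are depressed, ketamine can dampen inflammatory signalling and phagocyte function, and xylazine reduces sympathetic output and insulin release. The resulting hyperglycaemia can raise airway glucose, which favours Pseudomonas. The warming pad deals with hypothermia but leaves these effects in place.

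Could a single dose still matter at 18 hours? The drug need not persist, because the extra bacteria do. With a doubling time of roughly an hour, two or three hours of weakened control could leave severalfold more organisms. At 10^6 CFU, a substantial challenge, that head start could also tip the balance from containment towards growth. My controls would not reveal it, since PBS mice have no bacteria, time-zero mice have had no time to clear them, and every run uses the same anaesthetic.

I therefore expect more bacteria to remain than in an undisturbed mouse, so my fold change will probably understate its clearance and might even show net growth. The size of the gap needs measuring. I would inoculate under brief isoflurane, with or without added ketamine/xylazine, give each arm its own time-zero counts, and sample at about four and 18 hours. Brief isoflurane is not inert either, but it is the closer approximation to an undisturbed animal.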